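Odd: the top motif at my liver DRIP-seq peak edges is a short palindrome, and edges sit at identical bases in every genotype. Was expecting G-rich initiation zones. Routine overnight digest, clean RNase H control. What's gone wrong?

Most likely nothing has gone wrong with the IP, and the palindrome is a recognition site for one of your restriction enzymes. S9.6 pulls down the whole fragment containing a hybrid, so peak edges mark the cuts, which are the same in every genotype. Your RNase H control supports real hybrids somewhere within those fragments.

1. Confirm by digesting the reference genome in silico with your cocktail and measuring the distance from each edge to the nearest site. Expect a spike at zero. The input should show the same preferred read ends.
2. Reanalyse with restriction fragments as the counting units, comparing genotypes in DESeq2 or edgeR. If strain backgrounds differ, check for variants that create or destroy sites.
3. Look for G clusters and GC skew within positive fragments, oriented by transcription so that you score the nontemplate strand. Use negative fragments matched for length, GC content and expression as background.
4. If you need actual initiation zones, replace the cocktail with mung bean nuclease (5 U per 100 µl, overnight at 37°C), which cuts R-loop junctions and largely spares hybrids. S1 can shift boundaries. Purify, sonicate, immunoprecipitate and make single-stranded DNA libraries. The dose may need adjusting for liver, so check that known peaks persist and narrow.
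5. Alternatively, use sonication with a strand-specific method such as sDRIP, which resolves a few hundred bases. DRIPc-seq keeps your digest but sequences the RNA strand. For a few loci, nondenaturing bisulfite footprinting gives single-molecule boundaries.

Any gently extracted, undigested liver DNA you have left could go straight into a pilot. The existing data remain useful for comparing regional hybrid levels.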